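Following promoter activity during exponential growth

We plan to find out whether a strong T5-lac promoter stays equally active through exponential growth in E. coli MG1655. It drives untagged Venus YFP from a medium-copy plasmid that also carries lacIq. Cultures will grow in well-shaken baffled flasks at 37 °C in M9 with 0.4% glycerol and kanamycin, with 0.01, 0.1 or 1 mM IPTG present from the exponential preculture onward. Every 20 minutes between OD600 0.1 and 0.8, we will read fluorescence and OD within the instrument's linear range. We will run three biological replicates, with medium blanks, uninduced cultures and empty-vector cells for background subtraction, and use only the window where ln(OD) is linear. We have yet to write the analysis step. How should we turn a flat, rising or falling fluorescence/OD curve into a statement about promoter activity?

Untagged Venus is stable in E. coli, so fluorescence/OD reflects a balance between synthesis and dilution by growth. If R is background-corrected fluorescence/OD and μ is the slope of ln(OD), the production rate per unit biomass is dR/dt + μR. A flat curve therefore means continuing, constant production. If the promoter switched off, R would halve with each doubling.

That relation works best with steady growth and a reporter that matures quickly, and your setup fits well. Venus matures much faster than cells double in M9 glycerol, so the delay should only slightly blur any change. Maturation needs oxygen, but well-shaken baffled flasks below OD 0.8 should supply enough. Your glycerol should be far from exhausted, and acidification sufficient to dim Venus is unlikely. You have also covered detector linearity and autofluorescence. Use the empty-vector cells at matched OD for subtraction, since the uninduced cultures report real promoter leak.

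A rising curve can simply mean that a newly induced reporter is still approaching its plateau. Having IPTG in the exponential preculture should remove most of that effect, and the derivative term accounts for what remains. Likewise, a falling curve can reflect dilution of Venus made earlier. A rise means that synthesis exceeds dilution and a fall means the reverse, so it is the calculated rate that tells you whether activity changed during your window.

Strong induction may slow growth, which raises R even without faster synthesis. Using each flask's own μ handles that when you compare IPTG levels. The rate is the output of the whole construct per biomass, including plasmid dosage and translation, but in balanced growth I would expect those to stay reasonably steady within a culture.

I am confident the standard analysis suits this experiment, so go ahead. Fit μ and a smooth curve for R in each replicate, calculate dR/dt + μR, and report its change across the window with the uncertainty among replicates. Describe promoter activity as constant, rising or falling according to that rate, which reduces to μR when the curve is flat.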